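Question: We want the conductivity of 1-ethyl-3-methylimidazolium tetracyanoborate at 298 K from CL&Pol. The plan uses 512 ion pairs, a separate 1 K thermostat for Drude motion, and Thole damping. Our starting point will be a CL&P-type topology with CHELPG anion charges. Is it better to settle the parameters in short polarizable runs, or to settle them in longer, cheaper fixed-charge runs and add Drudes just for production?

Best answer: Many people would ask about heat leaking into the Drude oscillators, but your separate cold thermostat addresses that.

What concerns me is approving loosely determined parameters in one model and using them in another. An exterior potential can be reproduced by many different assignments of buried charge. A test without polarization may tolerate a poor assignment, whereas induced dipoles can reinforce its local errors.

Your boron and nitrile carbons are buried, and the cheaper route would never expose their charges to that feedback. This probably explains why, with phosphonium cations, CHELPG tetracyanoborate looks reasonable in fixed-charge simulations yet aggregates in CL&Pol, leaving both ions about four to seven times too slow. With imidazolium I can only suspect the same, but you could end up dismissing a good electrolyte as a poor conductor.

Choose the polarizable runs, and include atomic dipole moment corrected Hirshfeld (ADCH) charges, which bring the phosphonium salts into line with experiment. Obtain them from the optimized anion's wavefunction, average the four carbons and the four nitrogens, and set the total to −1 before attaching Drudes. Restrict Lennard-Jones scaling to cation–anion well depths, because extending it to like ions makes the phosphonium liquids too light and roughly ten to twenty times too mobile.

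Run this alongside an otherwise identical CHELPG model. Compare each anion–anion radial distribution function with the fixed-charge one, and accept a set only if it avoids extra close contacts and reproduces both measured density and diffusion.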